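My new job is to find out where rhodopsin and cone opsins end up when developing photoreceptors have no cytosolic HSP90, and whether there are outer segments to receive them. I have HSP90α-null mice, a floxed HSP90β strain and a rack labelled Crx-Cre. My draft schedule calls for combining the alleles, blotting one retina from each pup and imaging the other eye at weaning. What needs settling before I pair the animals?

That rack label is the first thing, because it could describe two different mice. One carries a 12-kb construct that recombines in the pigment epithelium as well as photoreceptors. The other carries a 219-kb BAC and recombines in neural retina, with nothing detectable in the epithelium.

For my exact genotype, this changes the result. The 12-kb driver gives small pups with crooked teeth and whorls among the photoreceptor nuclei. The BAC driver gives normal growth and broadly intact early layers, although most photoreceptors never make an outer segment. If I found misplaced opsin using the first line, I couldn't pin it on the photoreceptors' own lack of HSP90. I need BAC-Crx-Cre, so I'll check the import records and confirm the construct, then bring in new breeders if necessary.

Could I just see whether the HSP90β single knockouts are healthy? No, their retinas are normal with both lines. HSP90α can cover for stray deletion right up until I breed it out.

The blot has to change too. HSP90β stays in the inner retina of BAC double knockouts, so a whole-retina lysate would miss the loss I care about. I'll stain for it on sections adjacent to those I use for opsins, with littermates alongside.

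Weaning is much too late. Only a few rows of photoreceptor nuclei are left by day 17, and I would be imaging the aftermath of degeneration. Postnatal day 9 lets me judge layering and outer segment formation.

If the layers look tidy, I mustn't write that layering doesn't need HSP90. The other line's whorls could come from outside the neural retina, but could also reflect earlier, more extensive or more complete deletion within it. I'll keep my claims to opsins and outer segments, and set up matings as soon as I have confirmed BAC animals.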